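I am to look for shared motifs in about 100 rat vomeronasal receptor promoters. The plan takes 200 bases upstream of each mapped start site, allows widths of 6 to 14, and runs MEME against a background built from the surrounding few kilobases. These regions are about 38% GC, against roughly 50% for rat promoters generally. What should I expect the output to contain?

My definition of chance comes from material with the same skew as some of the things I might be looking for. A search ranks patterns by surprise, and a pattern that leans the same way as its baseline causes little. With an enormous number of patterns competing, a modest but real excess can sink among the accidents.

Here the skew is towards A and T, so any shared GC-rich site should stand out, while short AT-rich sites will be at a disadvantage. I expect a list that may be incomplete in one direction, tempting me to ignore a whole class of regulators. Homeodomain sites can vanish like this in mouse olfactory receptor promoters. For my family it is only a suspicion, and a second search will be the check.

A composition-matched background can hide real AT-rich motifs that a genome-wide promoter background recovers. I'll therefore repeat the run with a model built from all rat promoters, changing nothing else, and pool both lists. Newcomers could merely reflect composition, so each candidate gets three tests, corrected for the number of motifs: enrichment over 10,000 dinucleotide-preserving shuffles, excess over an equally long window just upstream, and conservation above other promoter bases. Motifs passing all three go first, whichever run found them.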